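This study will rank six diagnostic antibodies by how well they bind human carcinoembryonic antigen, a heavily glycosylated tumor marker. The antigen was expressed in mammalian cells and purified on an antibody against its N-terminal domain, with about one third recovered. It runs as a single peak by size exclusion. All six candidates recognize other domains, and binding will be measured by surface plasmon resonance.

Before ranking, we will test whether purification influences binding. A column retains whole molecules, so the glycoforms it favors may differ in distant domains, even when properly folded. We will split one harvest between the current column and a less selective purification, apply identical size exclusion, and measure all six antibodies at matched antigen capture. No distant epitope will serve as a normalizer. Binding level and dissociation will be reported separately. Because the effect is unmeasured for this antigen, any ranking that changes between preparations will be reported as dependent on purification.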